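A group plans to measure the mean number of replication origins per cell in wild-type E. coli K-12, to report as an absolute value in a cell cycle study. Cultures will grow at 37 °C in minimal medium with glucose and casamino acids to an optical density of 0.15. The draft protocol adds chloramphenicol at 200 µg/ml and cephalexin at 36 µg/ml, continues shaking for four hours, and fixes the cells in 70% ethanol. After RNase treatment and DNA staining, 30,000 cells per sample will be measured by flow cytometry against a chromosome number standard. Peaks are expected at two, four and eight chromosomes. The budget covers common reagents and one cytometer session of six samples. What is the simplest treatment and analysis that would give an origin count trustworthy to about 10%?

Chromosome counts after run-out equal the origins present at sampling only if initiation and division stop promptly and existing forks finish. Cephalexin should deal with division, four hours is generous for fork completion, and 30,000 cells makes counting error negligible.

The doubtful part is chloramphenicol. It stops the protein synthesis needed to prepare for initiation, but cells that have already accumulated enough initiator may still fire, because the transcription that helps activate oriC continues. Rifampicin blocks that later step too, though results differ between labs on whether chloramphenicol actually gives higher counts.

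A short delay could use up your tolerance. With an illustrative doubling time of 35 minutes, five more minutes of initiation would multiply the count by 2^(5/35) ≈ 1.10. I cannot say how large the effect would be in your cultures, and your planned checks would not tell you. Extra initiations would move cells from two to four or from four to eight chromosomes, leaving sharp peaks exactly where the standard predicts. Such a bias might partly cancel between strains, but it enters an absolute value directly.

I would replace chloramphenicol with rifampicin at 300 µg/ml, added together with cephalexin directly to the warm, shaking culture, and keep the remaining treatment. Run three independent cultures and your standard. Use the other two slots for portions of two of those cultures given 150 µg/ml rifampicin, since a higher count at the lower dose would warn that drug entry is limiting.

Gate on single cells and calculate the mean as the sum of each chromosome number multiplied by its fraction of cells, including any minor peaks. Accept only histograms with well-resolved peaks, because smearing suggests unfinished forks.

For wild-type K-12 in this medium, I expect the doses to agree and am fairly confident of accuracy near 10%, with slight escape from either drug being the main remaining uncertainty.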